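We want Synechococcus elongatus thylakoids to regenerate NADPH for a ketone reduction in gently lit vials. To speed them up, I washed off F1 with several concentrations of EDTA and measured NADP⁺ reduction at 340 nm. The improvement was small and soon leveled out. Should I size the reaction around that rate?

Curves like yours arise when two effects offset each other. EDTA releases proton backpressure, but it also detaches the phycobilisomes that gather your scarce light.

Before sizing anything, treat with 10 mM EDTA and exchange into 10 mM MgCl₂. Incubate treated and control membranes with purified phycobilisomes for 20 minutes in the dark, spin down and remeasure, increasing the addition until rates stop climbing. A roughly twofold gain is plausible. That estimate comes from Synechocystis, so check yours against reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.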